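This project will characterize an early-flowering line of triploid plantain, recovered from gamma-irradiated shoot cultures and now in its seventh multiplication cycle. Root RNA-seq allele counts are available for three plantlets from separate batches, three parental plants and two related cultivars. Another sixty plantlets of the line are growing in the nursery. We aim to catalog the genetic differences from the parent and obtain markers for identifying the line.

Large events will be called per plantlet, with no requirement for replication. Batches may descend from different cell lineages, so intersecting or pooling them could conceal a deletion present in most of the nursery.

The baseline will comprise sites heterozygous in all parental plants, with depth above 10 and at least six reads per allele. For each plantlet, we will flag runs of adequately covered neighboring genes whose complete or partial allele loss exceeds that seen between parental samples. After restoring cluster-filtered SNPs, we will check whether remaining heterozygous sites approach 1/2.

Every region, whether shared or sample-specific, will proceed to genomic Sanger sequencing at two sites, alongside parental controls. All sixty nursery plantlets will be tested to estimate prevalence. Roots, rhizomes and leaves from a subset will be compared to detect chimerism. Digital PCR will establish copy number.

Point markers will be listed separately. They must appear in all three plantlets, be absent from the parent and related cultivars, and validate in independent plants. Neither list will establish the cause of early flowering.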